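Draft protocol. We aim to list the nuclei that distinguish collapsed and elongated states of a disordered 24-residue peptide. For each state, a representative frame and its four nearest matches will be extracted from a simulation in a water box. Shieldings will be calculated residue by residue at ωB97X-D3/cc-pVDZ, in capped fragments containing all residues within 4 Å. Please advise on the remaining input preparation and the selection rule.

Comments. Fragmentation raises fears of lost contacts, but your 4 Å rule preserves the close ones. The unsettled matter is how much of each frame's fleeting environment to keep. Detail that changes at random between a few samples blurs the groups being compared, whereas leaving it out tends to displace both groups together.

Here the fleeting part is the water. Five unrelated shells per state can spread the shifts so widely that most discriminating nuclei drop off your list. Use a continuum alone, although absolute amide proton shifts will suffer. Experience elsewhere is mixed, so a check is included below.

1. Run UCBShift-X, SPARTA+ and PPM first. For the nuclei they cover, they can separate states at least as well as DFT.
2. Relax each peptide with PM7 inside its frozen first shell, then remove every water.
3. Calculate GIAO shieldings in COSMO (ε = 78.4).
4. For all nuclei, since atom type does not predict success, calculate S = |mean_A − mean_B| / √[(s_A² + s_B²)/2], with s the standard deviation within a state. Accept S above 3.29.
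5. Repeat several fragments with waters within 4 Å. If s rises and S falls, keep the continuum-only protocol.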